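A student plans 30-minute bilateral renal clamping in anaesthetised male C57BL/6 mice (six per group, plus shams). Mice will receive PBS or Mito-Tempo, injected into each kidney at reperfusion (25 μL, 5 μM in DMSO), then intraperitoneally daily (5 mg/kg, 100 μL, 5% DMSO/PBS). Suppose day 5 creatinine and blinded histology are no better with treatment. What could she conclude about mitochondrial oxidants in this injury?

Let's write down what each kidney receives. Both groups get a needle and 25 μL of fluid, so puncture and pressure are matched. But the controls get PBS, while the treated kidneys, as written, get neat DMSO. A mouse kidney is roughly 150 to 200 μL, so we have around 15% DMSO if it spreads evenly, and far more along the needle track. Returning blood will wash it out, but concentrated DMSO damages membranes, lyses red cells and injures vessels on contact, in tissue that has just been ischaemic. It also scavenges radicals, so we can't be certain of its net effect, although local damage is likelier at this concentration. That could plausibly be large enough to cancel a partial rescue.

Now we do the same for the daily injections. Each contains 5 μL of DMSO, roughly 0.2 g/kg across the whole mouse. That is generally well tolerated and is a minor concern by comparison.

Next we ask how much drug is present when it matters. The kidney injection contains only 125 pmol, giving under 1 μM across the organ before washout, alongside roughly 350 μmol of DMSO. Mitochondrial accumulation helps, but we can't assume that this quenches the oxidant burst in the first minutes of reperfusion. The much larger intraperitoneal doses may arrive after that damage has begun.

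So she could conclude only that this Mito-Tempo and DMSO regimen did no better than PBS at day 5. She couldn't conclude that mitochondrial oxidants are unimportant, because protection offset by solvent injury would look the same, and shams won't separate those explanations. Mito-Tempo is water soluble, so we would dissolve it in PBS, give it systemically before clamping, and drop the kidney injections. If she keeps the present formulation, she needs a clamped group given identical DMSO by both routes. We would also check creatinine at 24 to 48 hours and confirm that mitochondrial oxidation actually fell before interpreting a negative result.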